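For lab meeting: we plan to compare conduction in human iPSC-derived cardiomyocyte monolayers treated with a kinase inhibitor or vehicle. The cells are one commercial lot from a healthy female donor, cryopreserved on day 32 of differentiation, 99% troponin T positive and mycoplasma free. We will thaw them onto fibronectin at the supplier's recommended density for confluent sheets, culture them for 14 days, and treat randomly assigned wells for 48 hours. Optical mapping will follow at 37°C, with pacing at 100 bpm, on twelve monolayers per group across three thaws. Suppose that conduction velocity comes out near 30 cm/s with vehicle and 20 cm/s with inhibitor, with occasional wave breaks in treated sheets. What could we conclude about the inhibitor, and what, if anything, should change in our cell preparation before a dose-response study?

What would I have measured? The fall is 30 − 20 = 10 cm/s, and 10/30 is a one-third slowing. With randomised wells and twelve monolayers per group, I would find that persuasive if it held across the three thaws.

Could poor sheets explain it? A vehicle velocity of 30 cm/s is respectable for these cells, and fourteen days allows junctions to reform after thawing. Patchy seeding should affect both groups, so wave breaks confined to treated sheets would point towards the drug.

Could the cells be too pure? Fibroblasts can support maturation, but they can also load myocytes electrically and interrupt conduction. These controls already conduct well, so adding them would fix no evident problem. Overgrowth by non-myocytes is unlikely from a 99% pure start, and mycoplasma has been excluded.

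Might the inhibitor merely change the beating rate? Pacing removes that difference wherever capture is one to one. However, the cycle lasts 60,000/100 = 600 ms, so prolonged repolarisation could leave sodium channels incompletely recovered, causing both slowing and breaks. That would still be a drug effect, as would direct sodium channel block, weaker gap junction coupling or cell injury. Velocity alone cannot separate them.

How far can I generalise? These are relatively immature cells from one donor, so I could not claim clinical arrhythmia risk, and one compound cannot establish that the intended kinase is responsible. Neither limit undermines the comparison with vehicle.

So what would I tell the lab? I would conclude, with good confidence, that 48 hours of inhibitor at this concentration slows conduction by about a third in this model, with the wave breaks suggesting possible proarrhythmic activity. I would take the cell preparation into the dose-response study unchanged, expecting less slowing and fewer breaks at lower doses.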